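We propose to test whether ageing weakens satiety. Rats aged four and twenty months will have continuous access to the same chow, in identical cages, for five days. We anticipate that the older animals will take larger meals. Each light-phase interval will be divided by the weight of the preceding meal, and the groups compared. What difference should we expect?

This score dictates the shape of a relationship before seeing the data, and anything a model is forbidden to describe contaminates what it is allowed to report. Surgical fluorescence imaging has this trouble: when stray lamp light makes the background rise with wavelength, a fit that forbids the rise pushes that light into its residuals and tumour-marker estimates.

Your ratio forbids any baseline wait, and any food left from earlier meals. Both are charged to the latest meal, and weigh more heavily when it is small. Expect the older rats to tend to score lower even if their response to fullness is intact, suggesting a decline that isn't there.

Please regress intervals on reconstructed meal-end fullness instead. Carry every meal forward, including those eaten in darkness, with emptying at dx/dt = −k√x and one k for both ages. Fit `interval ~ fullness * age + (1 | animal)` to the light-phase intervals, and compare slopes and predicted waits at matched fullness. Measure emptying independently before attributing a difference to sensitivity.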